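Can a stopwatch make a healthy response look poor? Stimulate horse blood and measure the light from its neutrophils' oxidative burst. Thirty minutes, plenty for several other mammals, misses a peak that arrives near fifty-five. We don't know why it is late, and protocol differences may contribute.

Or restore a deleted gene to a leaf bacterium on a plasmid. Sample when the mutant's defect first shows, and you may see no rescue, although it emerges days afterwards, perhaps because gene dosage is altered. These cases share no known mechanism, only a clock set by a faster event.

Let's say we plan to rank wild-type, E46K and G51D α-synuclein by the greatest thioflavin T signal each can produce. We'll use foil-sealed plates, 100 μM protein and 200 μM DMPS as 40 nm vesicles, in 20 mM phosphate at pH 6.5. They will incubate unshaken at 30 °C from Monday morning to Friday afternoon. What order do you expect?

Notice that we want a maximum, but allow a fixed time to reach it. That rewards speed and marks down latecomers. The working week is our thirty-minute recording, and the mutants are our horses, or our bacteria awaiting rescue. Wild type will lead on Friday, and we would wrongly call it the brightest.

You have to learn the rest as an unexplained fact about this protein. G51D can remain flat for some 200 hours, and E46K climbs through misleading plateaus. By 400 hours both are roughly fifty to eighty times brighter than wild type. Make 400 hours your minimum and book 600. Leave more than a hundredfold headroom above the wild-type plateau. And sample spare wells every 200 hours for circular dichroism and electron microscopy, because fibrils can keep changing while the dye reports nothing new.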